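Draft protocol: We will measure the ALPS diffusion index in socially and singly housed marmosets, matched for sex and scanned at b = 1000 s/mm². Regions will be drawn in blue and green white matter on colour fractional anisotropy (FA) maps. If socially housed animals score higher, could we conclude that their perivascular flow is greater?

Comments: The groups might differ in something else that enters the score, and such differences masquerade as the intended effect. Neural propagation estimates from calcium imaging, similarly, can favour animals with more recorded neurons. Here, extra left–right fibres in the social group would imitate greater flow.

In humans, these crossings inflate ALPS despite pure colour and normal FA. Marmosets need checking.

1. Black out voxels whose middle-to-smallest eigenvalue ratio exceeds about 1.8, confirming the cutoff on known marmoset crossings.
2. Place regions outside them, blind to housing, and report masked and ordinary indices.
3. Treat a shrinking difference as possibly reflecting fibre architecture, and describe a surviving one as a difference in ALPS, since flow remains unverified.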